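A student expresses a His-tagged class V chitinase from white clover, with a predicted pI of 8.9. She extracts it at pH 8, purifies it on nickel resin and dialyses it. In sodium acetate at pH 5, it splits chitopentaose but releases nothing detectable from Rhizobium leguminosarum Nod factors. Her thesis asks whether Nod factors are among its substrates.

**Which detail would catch an enzymologist's eye?**

A basic protein was extracted fairly near its pI and tested only in acid. Instability or unsuitable assay pH might suppress Nod factor cleavage even though chitopentaose is still split, so her control cannot validate the negative.

**How should she repeat the experiment?**

She should extract cold and purify at pH 7.5, eluting with 600 mM imidazole. Without delay, she adds an equal volume of glycerol, plus 500 mM sodium acetate, pH 4.0, until the pH is 7.0. Diluting this fresh enzyme strongly, to 0.25 µg/mL, makes dialysis unnecessary. She incubates it with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C, including an empty-vector control. She then examines butanol extracts by HPLC and mass spectrometry.

**What if she still finds no products?**

The conditions are proven for just one chitinase. She should compare pH 5, 6 and 7 with one fresh batch, add more enzyme with imidazole-matched controls, and offer differently substituted Nod factors.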